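Can an assay make a necessary ingredient look unnecessary?

The protein ring cohesin needs ATP hydrolysis to finish loading onto DNA. Without hydrolysis it still traps DNA in a halfway state that withstands cold salt washes. The standard assay therefore suggests that hydrolysis hardly matters, until a long, warm salt incubation strips that state away.

Strain background can seem equally irrelevant in the polyp Hydra. After head and foot removal, a wound held open switches on Wnt genes in both Basel and AEP animals. Only Basel goes on to make extra heads, perhaps because inhibition is stronger in AEP.

In each case, the measurement comes before the step at which the difference appears.

**Exercise**

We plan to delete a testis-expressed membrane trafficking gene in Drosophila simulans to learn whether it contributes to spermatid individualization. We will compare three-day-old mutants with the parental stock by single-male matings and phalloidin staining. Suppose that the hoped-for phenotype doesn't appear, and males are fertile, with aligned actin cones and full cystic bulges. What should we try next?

**Solution**

The stain reports a stage on the way to the outcome, and cannot register a requirement that lies beyond it. Cone movement corresponds to trapped DNA or Wnt expression, while separately wrapped sperm correspond to loaded rings or heads. Matings reveal only that some cysts work. We risk abandoning a gene that matters.

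In D. melanogaster, sparse evidence shows that this reassuring picture can conceal complete failure in about half the cysts. In D. simulans it is a suspicion to test.

Try transmission electron microscopy on testis cross-sections from several males per genotype. Look for mature cysts, using central position and dense major mitochondrial derivatives, and check in the parental stock how often these criteria admit unfinished ones. Record enclosure failure where several axonemes share cytoplasm. Record leftover cytoplasm separately, because enclosed spermatids can retain it. Accept the deletion as normal only if both fractions per male fall within a previously chosen margin of controls.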